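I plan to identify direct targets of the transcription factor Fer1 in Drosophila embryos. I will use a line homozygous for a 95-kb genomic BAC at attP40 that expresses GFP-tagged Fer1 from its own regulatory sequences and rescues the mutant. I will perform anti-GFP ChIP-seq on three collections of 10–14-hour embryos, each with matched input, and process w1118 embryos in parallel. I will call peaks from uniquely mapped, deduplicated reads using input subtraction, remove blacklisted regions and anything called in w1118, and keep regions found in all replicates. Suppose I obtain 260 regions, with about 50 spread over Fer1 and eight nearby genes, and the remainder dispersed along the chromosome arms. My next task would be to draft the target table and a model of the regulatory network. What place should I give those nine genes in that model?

Fifty of 260 regions is nearly a fifth of my peaks in one small neighborhood, and it happens to be the neighborhood I put on the BAC. Nine fly genes could easily fit within 95 kb. Autoregulation is plausible for Fer1, but it would not readily explain peaks across eight neighbors as well.

Reads assigned to that interval come from two places, the native locus and the insertion at attP40. With both present, I have four copies where most of the genome has two. Unique mapping does not separate them, because the reference contains the sequence only once. Deduplication does not help either, since fragments from the extra copies are independent molecules.

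My other filters would probably let these regions through too. The w1118 embryos can reveal antibody background and ordinarily sticky chromatin, but they lack the BAC. A standard blacklist knows nothing about my transgene, and all three collections share the genotype, so an artifact would replicate perfectly well.

Matched input is the strongest counterargument, because it does contain the extra copies. A local ratio should cancel a simple doubling, but subtraction need not. If both ChIP and input double, their difference doubles too, lifting weak enrichment over the threshold. Even a ratio assumes that both loci are recovered equally. If the attP40 copies are more open or shear differently, they could dominate the immunoprecipitate, and I would be crediting the native genes with the behavior of the transgene.

I think it likely that the BAC inflates this cluster, although some sites may be truly bound. Rescue shows that the tagged protein works, without validating any particular peak. The roughly 210 dispersed regions do not share this problem and remain reasonable evidence of binding.

I will build the model from those dispersed regions, treating their genes as candidate direct targets. The nine genes will get no hub status or incoming edges, and Fer1 will appear as the regulator without a feedback loop. In the table I will list them separately as unresolved because of the transgene, after checking the peaks against the BAC endpoints so that any lying outside are judged like the rest.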